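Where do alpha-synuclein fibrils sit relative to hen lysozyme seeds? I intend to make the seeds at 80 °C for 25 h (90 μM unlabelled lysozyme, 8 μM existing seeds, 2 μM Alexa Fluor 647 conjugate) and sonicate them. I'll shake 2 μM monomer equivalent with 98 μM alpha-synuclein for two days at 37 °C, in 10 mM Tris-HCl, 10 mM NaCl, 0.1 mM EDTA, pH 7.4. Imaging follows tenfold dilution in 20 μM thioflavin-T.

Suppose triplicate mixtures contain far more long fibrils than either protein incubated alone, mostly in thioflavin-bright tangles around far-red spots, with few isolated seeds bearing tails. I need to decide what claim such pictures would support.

Thioflavin-T stains amyloid made from either protein, so its signal alone does not identify the long fibrils as alpha-synuclein. Could they be lysozyme seeds that have joined up? That would require a small amount of sonicated material to account for a large amount of long fibril. Lysozyme supplies only 2 μM of the 100 μM protein, with little free monomer for growth, and on its own gives far fewer long fibrils. It also carries the far-red label. With about 2% of subunits labelled, a micrometre of lysozyme fibril should hold roughly tens of dyes, so fibrils assembled from seeds would be far-red along their length. Long thioflavin-bright fibrils with far-red signal confined to spots can reasonably be assigned to alpha-synuclein.

The comparison with each protein alone then shows that the seeds promote fibril formation, and the images place the seeds within the resulting tangles.

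That position does not tell me where each fibril began. At pH 7.4, lysozyme is positive and alpha-synuclein negative, and this low-salt buffer favours their sticking together. Nucleation on seed surfaces would fit, but two days of shaking could also break fibrils and gather them around seeds. The scarcity of tails gives little support for growth from seed ends, without excluding it.

I will claim that lysozyme seeds promote alpha-synuclein fibril formation under these conditions, and that the fibrils mostly lie in clusters around the seeds.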